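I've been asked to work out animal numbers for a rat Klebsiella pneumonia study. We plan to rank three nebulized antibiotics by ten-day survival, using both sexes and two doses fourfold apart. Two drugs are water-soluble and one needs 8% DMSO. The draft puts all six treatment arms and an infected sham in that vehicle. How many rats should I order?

Before multiplying anything by seven, I need to believe in those seven arms. They assume that a solvent shifts survival equally wherever it appears. If its influence depends on the accompanying treatment, more replicates will only make a misleading ranking more precise.

Two of my drugs would carry DMSO needlessly. In infected mice, 10% DMSO appears to erase much or all of the high-dose benefit of soluble silver complexes, by an unknown mechanism. For rats and these antibiotics that is only a suspicion, but we could end up underrating a good drug.

Sharing DMSO doesn't guarantee that it cancels, so I'll budget for twelve arms: four for the soluble drugs in water, two for the insoluble drug, an infected sham per vehicle, and four bridges repeating the soluble drugs in 8% DMSO. If rats are scarce, the high-dose bridges take priority. I'll size the groups for a usefully narrow confidence interval on benefit in DMSO minus benefit in water, each measured against its own sham.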